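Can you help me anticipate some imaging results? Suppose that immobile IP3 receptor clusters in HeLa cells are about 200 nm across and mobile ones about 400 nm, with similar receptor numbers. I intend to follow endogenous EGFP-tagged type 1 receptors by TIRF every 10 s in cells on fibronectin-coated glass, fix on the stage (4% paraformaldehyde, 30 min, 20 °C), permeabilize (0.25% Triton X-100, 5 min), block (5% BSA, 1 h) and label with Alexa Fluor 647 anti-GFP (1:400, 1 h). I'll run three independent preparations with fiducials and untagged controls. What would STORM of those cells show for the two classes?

STORM records blinks from antibody-bound dye, so each receptor appears as a small cloud of localizations. The tag, antibody and localization error together blur positions by roughly 20 to 30 nm. Repeated blinking or nonspecific antibody can imitate a cluster, but without real clustering the image would contain isolated spots roughly 50 nm wide. That is far below either proposed diameter, and the untagged cells will show how much background to expect.

Assigning mobility needs more thought, since STORM carries no record of movement. Mobile clusters can travel between the last frame and their arrest by fixative, so many will not match individual tracks. Immobile clusters, however, will remain at positions held over successive frames, which the fiducials can register. The others can be classed as mobile by exclusion within the same TIRF footprint. Erasing the contrast would require widespread misassignment, which is unlikely if puncta are well separated. An EGFP image after fixation would confirm that the stationary ones stayed put.

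Fixation and labelling could also rearrange receptors, because Triton extracts membrane and bivalent antibodies can gather proteins that remain mobile. To hide the difference, however, the larger clusters would have to halve in width while the smaller ones stayed unchanged. After 30 minutes in 4% paraformaldehyde, receptors with such large cytosolic domains should be well crosslinked, making that unlikely. If the classes were really the same size, this shared processing should yield overlapping size distributions.

STORM should therefore show compact groups about 200 nm across at the immobile sites and looser groups about 400 nm across elsewhere. Total localizations per cluster should be broadly similar, with the mobile class having roughly a quarter of the density per unit area. Each cluster may resolve into several receptor spots, so localizations should be grouped using the fixed EGFP puncta to keep the looser clusters intact in the analysis.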